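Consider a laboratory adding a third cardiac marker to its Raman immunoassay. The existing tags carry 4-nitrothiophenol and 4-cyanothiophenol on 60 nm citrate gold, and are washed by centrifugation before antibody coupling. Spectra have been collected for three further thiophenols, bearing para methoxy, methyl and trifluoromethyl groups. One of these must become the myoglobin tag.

Trifluoromethyl should be tried first because its Hammett σp is highest: 0.54, against −0.17 for methyl and −0.27 for methoxy. Electron withdrawal helps gold retain its stabilizing negative charge as citrate is displaced. Methyl is borderline, while methoxy, however attractive its polarity or spectrum, can cost most of the batch during centrifugation. Spectral choice comes second, so now record single-tag spectra to check overlap with nitro. Because the trend has been established only narrowly, confirm that the washed tag stays red and absorbs as strongly as washed, uncoated particles.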